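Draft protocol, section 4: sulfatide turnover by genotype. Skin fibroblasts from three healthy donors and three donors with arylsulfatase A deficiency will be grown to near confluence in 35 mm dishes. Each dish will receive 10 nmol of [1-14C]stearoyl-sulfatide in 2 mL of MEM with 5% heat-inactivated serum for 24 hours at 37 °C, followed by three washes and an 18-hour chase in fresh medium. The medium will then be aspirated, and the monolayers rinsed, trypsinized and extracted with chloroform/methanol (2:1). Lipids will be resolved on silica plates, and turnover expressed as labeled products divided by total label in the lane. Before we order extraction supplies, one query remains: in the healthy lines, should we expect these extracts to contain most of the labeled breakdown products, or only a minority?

The answer depends on where the labeled carbon goes. With sulfate-labeled sulfatide, the product is water-soluble sulfate, which escapes into the medium and would be missed by a lipid extract. Your label is in the stearoyl chain, so arylsulfatase A first yields labeled galactosylceramide, followed by ceramide and then free stearate. All three extract into chloroform/methanol.

The stearate needs more thought, because the label is at carbon 1 and a single round of beta oxidation would remove it as acetyl-CoA, leading to carbon dioxide and water-soluble metabolites. Your 42 hours allow time for that. But assays that drive fibroblasts to oxidize fatty acids typically use little glucose and added carnitine. Your cells are fed, with glucose and serum, and under those conditions stearate should go mainly into phospholipids and other cellular lipids. Some ceramide will also be reused for sphingomyelin. Oxidation should take a share, but I see no reason for it to take most.

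Could the products leave with the discarded medium? Albumin and lipoproteins do accept lipids from cells, but 5% serum is a modest sink, free stearate is rapidly activated and esterified, and membrane lipids with two long chains leave slowly. Rinsing and ordinary trypsinization should not release them either, since the cells remain intact. If you partition the extract against water, the main products will stay in the lower phase.

Finally, healthy cells will carry the pathway further than deficient ones, but that mostly changes which bands hold the label. Much of it may appear in phosphatidylcholine and phosphatidylethanolamine, well beyond the immediate cleavage product.

I am fairly confident that the healthy-line extracts will contain most of the labeled breakdown products, although I would not put an exact percentage on it. Order the supplies as planned, and count the labeled phospholipid and neutral lipid bands as products when you score each lane.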